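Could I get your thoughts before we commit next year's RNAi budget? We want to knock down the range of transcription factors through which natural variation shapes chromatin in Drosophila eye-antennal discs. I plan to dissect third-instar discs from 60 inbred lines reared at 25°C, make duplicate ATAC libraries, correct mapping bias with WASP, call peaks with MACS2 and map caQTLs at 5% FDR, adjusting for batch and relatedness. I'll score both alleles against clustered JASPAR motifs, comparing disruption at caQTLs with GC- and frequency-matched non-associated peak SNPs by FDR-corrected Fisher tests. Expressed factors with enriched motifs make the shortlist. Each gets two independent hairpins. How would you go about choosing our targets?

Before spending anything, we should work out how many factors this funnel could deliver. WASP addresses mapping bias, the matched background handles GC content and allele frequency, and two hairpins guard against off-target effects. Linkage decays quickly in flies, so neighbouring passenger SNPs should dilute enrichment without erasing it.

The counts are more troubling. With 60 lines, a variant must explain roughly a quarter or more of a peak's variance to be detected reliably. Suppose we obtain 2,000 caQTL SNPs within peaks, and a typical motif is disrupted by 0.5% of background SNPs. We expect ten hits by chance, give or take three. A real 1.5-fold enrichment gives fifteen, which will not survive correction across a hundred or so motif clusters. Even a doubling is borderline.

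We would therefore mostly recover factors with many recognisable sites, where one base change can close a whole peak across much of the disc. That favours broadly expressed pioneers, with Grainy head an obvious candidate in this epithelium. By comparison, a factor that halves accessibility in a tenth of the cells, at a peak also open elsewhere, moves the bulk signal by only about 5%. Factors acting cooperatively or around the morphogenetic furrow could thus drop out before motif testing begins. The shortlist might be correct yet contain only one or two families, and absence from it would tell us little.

Would regional factors still be lost even when their caQTLs are detected? A peak open only in photoreceptors keeps its fold change in bulk, so some should be found. The pooled test then mixes them with caQTLs from every other cell type, where matches to that motif mostly do nothing. In our example, five extra hits vanish against ten expected. If they all lie among 200 photoreceptor caQTLs, we instead see six against about one. That part of the loss is recoverable, although caQTLs missed in bulk are not.

I would keep the mapping and pooled test, and also test within each cell type's accessible regions, defined from single-cell ATAC of third-instar discs. The atlas only supplies regions, so it need not come from your lines. Restrict both caQTLs and control SNPs to each set, or its ordinary motif content will mimic a genetic effect. Correct across all motif and set combinations, then buy hairpins for expressed factors from either analysis.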